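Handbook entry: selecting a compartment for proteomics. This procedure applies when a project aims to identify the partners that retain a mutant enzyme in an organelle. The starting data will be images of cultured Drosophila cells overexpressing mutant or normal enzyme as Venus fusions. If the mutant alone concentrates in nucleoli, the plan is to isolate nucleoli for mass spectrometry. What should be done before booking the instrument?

The choice of nucleoli rests entirely on Venus fusions.

1. Retag both enzymes with unrelated, monomeric mCherry, changing nothing else. An overproduced mutant's location can depend on its label even when the wild type's does not. One Tetrahymena kinase shows this, so check yours.
2. Confirm wild-type activity and image all four at similar expression, because extra Venus clones cannot test Venus.
3. If the labels disagree, try staining untagged mutant with antigen-free controls, since either label could mislead.
4. Book nucleolar proteomics if both labels show the accumulation, and otherwise postpone it.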